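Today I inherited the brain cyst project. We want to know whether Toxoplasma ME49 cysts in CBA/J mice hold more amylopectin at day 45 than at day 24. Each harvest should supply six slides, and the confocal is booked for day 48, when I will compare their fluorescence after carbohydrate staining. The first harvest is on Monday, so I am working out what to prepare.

The early slides must wait over three weeks, and how they wait is my main decision. My instinct says methanol at −20 °C, to lock the sugar in. That instinct comes from glycogen, though, and amylopectin granules stay put in water. Methanol fixation and storage would leave me with fainter periodic acid–Schiff fluorescence. I might still see which day is higher, but both would score too low against fixed cutoffs.

So for Monday I need 4% paraformaldehyde in phosphate-buffered saline (PBS). The deposited cysts get 30 minutes in it and then go into PBS at 4 °C. Day 45 gets exactly the same. I will not transfer them to methanol afterward, since that combination has not been tested.

At staining, both sets get 0.5% periodic acid for 5 minutes and 1:10 Schiff reagent for 10 minutes in the dark. I will photograph about 30 random cysts per age at one unsaturated exposure.

I do not know how long slides last in PBS. I will stain one Monday slide promptly and compare it with a stored partner under identical settings.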